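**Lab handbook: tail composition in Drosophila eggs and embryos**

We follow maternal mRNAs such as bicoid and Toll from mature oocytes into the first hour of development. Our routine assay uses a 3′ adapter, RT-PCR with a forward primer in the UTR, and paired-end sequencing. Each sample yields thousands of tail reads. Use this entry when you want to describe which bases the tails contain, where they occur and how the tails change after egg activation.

1. **Reserve RNA from every stage before ligation.** You will need a second preparation. Our type of assay can show about as much U as A at the tail's start even when other approaches show little enrichment.

2. **Record the RT primer design.** A primer ending in a run of thymidines prefers A-ended molecules, so it undercounts tails that end in U or contain only U.

3. **Extract and count tails.** Merge reads, keep what lies between UTR and adapter, and confirm the boundary in the genome, since residual UTR can pass for tail. Divide each position's U count by the tails extending that far, because tail lengths differ.

4. **Sequence the reserved RNA by an independent route.** This is the decisive step, as neither extra depth nor new software can exclude a library-wide bias. Default to ribodepleted RNA-seq, which omits adapter-anchored, gene-specific PCR. Aim for a few dozen junction reads per transcript and stage, enough to resolve half versus a few percent.

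5. **Know what other checks cover.** Direct RNA sequencing removes amplification but misreads homopolymers, so dispersed U calls may be errors. Sanger clones test sequencing and read handling while retaining ligation and PCR bias.

6. **Score agreement separately for presence, frequency and position.** Do this for each transcript and show counts for each method. Methods can all detect mixed tails yet disagree on the rest.

7. **Limit claims to shared features.** Where junction U is reproduced, look for U then A in individual reads before suggesting which was added first. Where it is untested or unreproduced, label it a potentially technical amplicon finding and draw no mechanism. Do not rescale it, because the evidence is sparse and no method provides ground truth.

8. **Assess length on its own.** Process stages together and verify the trend on a gel. Sequencing usually underestimates length, but the direction of change can hold even when composition is unreliable.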